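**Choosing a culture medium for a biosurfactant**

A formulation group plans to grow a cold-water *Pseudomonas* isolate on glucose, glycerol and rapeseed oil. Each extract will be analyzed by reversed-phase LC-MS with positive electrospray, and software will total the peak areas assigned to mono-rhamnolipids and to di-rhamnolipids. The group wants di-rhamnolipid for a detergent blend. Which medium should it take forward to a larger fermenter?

Rank the media using only di-rhamnolipid signals that form their own chromatographic peaks, apart from the mono-rhamnolipids with the same lipid chains.

The software's totals can include material that the group could never collect. Extracts of an Arctic *Pseudomonas* strain, grown in more than one medium, give weak di-rhamnolipid signals exactly where the matching mono-rhamnolipids elute. These ions appear in molecular networks, but NMR of the purified peaks detects only mono-rhamnolipid. Rhamnose transfer in the ion source is the likely cause, although unresolved traces remain possible. Other isolates cannot be assumed exempt, and summing such signals could select a medium that yields essentially the wrong product.

1. Establish a gradient that separates a mixture of mono- and di-rhamnolipid standards.
2. Run the mixture and the extracts on it at similar mono-rhamnolipid loading.
3. Overlay m/z 527.319 and 673.377, the sodium adducts of Rha-C10-C10 and Rha-Rha-C10-C10. A small 673 signal under the standard's resolved mono-rhamnolipid peak shows that the instrument generates the heavier ion.
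4. In each extract, make the same comparison for every pair with identical chains and a mass difference of 146.058 Da.
5. Count a di-rhamnolipid that has its own peak at the standard's retention time. Leave out weak signals found only beneath their mono-rhamnolipid partners, and list them as suspected artifacts. Retain the mono-rhamnolipid areas, because deleting them as fragments could erase the main product.
6. If the identity of a major peak needs confirmation, purify it and count anomeric NMR signals. A mono-rhamnolipid has one, near 4.6–4.8 ppm for the proton and 99–100 ppm for the carbon.

Scale up the medium with the greatest amount of resolved di-rhamnolipid per volume of culture. If no medium gives a resolved peak, report mono-rhamnolipid as the demonstrated product and screen other isolates before booking the fermenter.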